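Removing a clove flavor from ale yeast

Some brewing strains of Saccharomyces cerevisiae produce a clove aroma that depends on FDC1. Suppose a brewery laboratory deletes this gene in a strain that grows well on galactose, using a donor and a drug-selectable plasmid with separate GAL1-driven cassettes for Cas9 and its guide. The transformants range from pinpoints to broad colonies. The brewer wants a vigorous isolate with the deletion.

Vigor should be judged only after the plasmid is gone. On the transformation plate, choose small colonies, although the deletion itself should not slow growth. The paired GAL1 promoters can recombine, apparently freeing cells from the burden of editing while preserving drug resistance. Broad colonies are consequently often unedited.

Confirm the promoter count first, because single-GAL1 vectors also give uneven colonies, with no established link to editing. Spread cells thinly on selective galactose agar and incubate at 30°C for four to five days. Note the sizes of about twelve isolated small colonies and restreak them. Include several broad ones for comparison, as the evidence covers few vectors and may not carry over to a brewing strain.

Amplify the locus with primers beyond the donor arms, and sequence isolates showing only the deletion product. If a fraction p of small colonies is positive, ln(0.05)/ln(1 − p) picks, rounded up, give a 95% chance of a hit. Then cure the plasmid and set aside any isolate that still lags behind its parent.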